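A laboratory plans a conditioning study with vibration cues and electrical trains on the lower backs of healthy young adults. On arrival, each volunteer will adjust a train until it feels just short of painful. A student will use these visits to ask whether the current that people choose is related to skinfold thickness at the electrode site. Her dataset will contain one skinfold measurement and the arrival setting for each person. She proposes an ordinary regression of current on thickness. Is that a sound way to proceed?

A self-set current records what someone judges nearly painful while adjusting it, and that judgement need not hold on later test trials.

**Question 1. When does that distinction cause trouble?**

It matters when the setting is reused to make a test stimulus that should hurt half the time. In lower-back electrical conditioning, such a stimulus is called painful on roughly three quarters of test trials. Researchers who need an even split must pilot it under real test conditions and weaken it if necessary.

**Question 2. Which fact decides this student's case?**

Her outcome is the arrival setting itself, and she uses no test-trial responses. Whether the later rise in pain comes from losing control or from the conditioning context, it cannot alter a number that has already been recorded.

**Question 3. What should she do?**

She has no 50% rate to achieve and no reason to correct the currents. She should plot current against thickness, fit her regression with the usual residual checks, and report the slope with its confidence interval.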